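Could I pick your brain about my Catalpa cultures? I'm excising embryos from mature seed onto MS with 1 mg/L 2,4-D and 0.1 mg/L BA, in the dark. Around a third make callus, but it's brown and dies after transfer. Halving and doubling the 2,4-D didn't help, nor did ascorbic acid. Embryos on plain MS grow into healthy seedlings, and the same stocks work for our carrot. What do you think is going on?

My best bet is the hormone combination. On 2,4-D with little cytokinin, mature Catalpa bungei embryos tend to make brown, dying callus, while BA with a little NAA gives viable green callus. Your species or genotype may differ, but healthy seedlings and carrot cultures largely clear your seed, sterilization and stocks.

1. Test the hormones first. Compare your current medium with MS containing 0.2 mg/L NAA plus either 1.5 or 2 mg/L BA, using about twenty explants each, in darkness. Add 1 mg/L 2,4-D plus 1.5 mg/L BA to check whether the 2,4-D or cytokinin shortage is responsible. Choose for green, compact callus and little browning.

2. Put hypocotyl and cotyledon pieces from your seedlings, at one to two weeks old, on the same four media. If they do better throughout, switch explants.

3. Transfer may be finishing off stressed callus. If it starts pale and darkens with age or cutting, move it every two weeks, still attached to the explant. Brown halos in the agar suggest phenolics, which ascorbic acid controls poorly because it breaks down quickly. Try 0.5 to 1 g/L PVP instead.

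You should see differences within four weeks. If everything still browns, repeat the best treatment on Woody Plant Medium.

For embryogenic callus, move green tissue to DKW medium with 2 mg/L BA, 1 mg/L zeatin and 0.1 mg/L NAA under 16-hour days. Once yellow-green, return it to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, since it tends not to turn embryogenic on DKW. Expect a few embryogenic calli per hundred explants, with immature seed as a fallback. If you only need plants, multiply seedling nodes on about 1 mg/L BA.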